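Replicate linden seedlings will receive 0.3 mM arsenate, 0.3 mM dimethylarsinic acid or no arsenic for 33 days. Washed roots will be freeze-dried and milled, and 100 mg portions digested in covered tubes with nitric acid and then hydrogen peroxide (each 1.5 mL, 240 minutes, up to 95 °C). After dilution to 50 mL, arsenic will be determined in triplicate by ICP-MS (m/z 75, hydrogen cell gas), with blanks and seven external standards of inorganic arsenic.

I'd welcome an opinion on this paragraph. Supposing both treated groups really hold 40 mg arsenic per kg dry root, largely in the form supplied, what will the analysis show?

A 100 mg portion at 40 mg/kg contains 4 µg of arsenic, giving 80 µg/L in 50 mL, which is easily measured.

The main question is whether the two forms respond alike. Nitric acid and peroxide at 95 °C will leave much of the dimethylarsinic acid intact. That would matter for hydride generation or colorimetry, which depend on chemical form. Here, however, the compound only needs to dissolve. It is very soluble, is not appreciably volatile under these conditions, and is atomized in the plasma, so inorganic standards are suitable.

Residual carbon can enhance the arsenic signal relative to simple acid standards. Digestion and 500-fold dilution should leave a modest bias, similar in both groups, which a spiked digest would quantify. Argon chloride also appears at m/z 75, but washed roots, no added hydrochloric acid and hydrogen cell gas should make it negligible beside 80 µg/L.

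Both treated groups should therefore read close to 40 mg/kg, possibly slightly high, with untreated roots near background. The method is suitable for total arsenic as written, although it will not identify the chemical forms present.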